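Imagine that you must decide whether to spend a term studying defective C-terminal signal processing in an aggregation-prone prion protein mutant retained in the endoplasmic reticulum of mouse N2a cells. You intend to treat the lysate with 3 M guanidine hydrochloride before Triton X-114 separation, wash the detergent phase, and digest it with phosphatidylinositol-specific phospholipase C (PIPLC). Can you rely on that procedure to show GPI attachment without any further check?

Yes, the procedure works for detecting anchors on mutants of this kind in N2a cells, and a clear PIPLC-dependent shift needs no second method. Its comparison samples are part of the procedure, however, so let us go through it.

You denature because some anchored mutants divide between the phases in native lysate, with more than half in detergent and a good deal left behind. After guanidine, almost all goes into detergent. You still cannot stop there. Perhaps the treatment frees hidden anchors, or perhaps it exposes hydrophobic stretches of unanchored protein. The evidence comes from the enzyme.

Start with 120 µL of lysate in 2% Triton X-114 and an equal volume of 6 M guanidine hydrochloride. Give it 45 minutes at room temperature. Then add 150 µL of 2% Triton X-114 buffer and 1,000 µL of the 0.1% buffer.

Here is the point to remember. You are now at about 0.5 M guanidine, and PIPLC added to this tube will make no visible difference. You could easily mistake that for failed processing. Separate at 37°C and discard the aqueous phase, and digestion will work.

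You will have around 50 µL of detergent phase. Add 550 µL of 0.1% buffer and let it clear on ice. Set up matched samples, one with 8 U PIPLC and one without, for 2.5 hours at room temperature. Separate again and blot.

Look for loss from detergent caused by the enzyme, backed up by an aqueous band running slightly more slowly. Much of the missing signal never turns up, so you cannot calculate processing efficiency. Reprobe for an endogenous anchored protein as well. When neither moves, wash again or replace the enzyme. When only the control moves, the question stays open, because PIPLC cannot cut every anchor.

If your mutant is released, at least some of it has exchanged its signal for an anchor, and you should not build the term's work on a complete processing block.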